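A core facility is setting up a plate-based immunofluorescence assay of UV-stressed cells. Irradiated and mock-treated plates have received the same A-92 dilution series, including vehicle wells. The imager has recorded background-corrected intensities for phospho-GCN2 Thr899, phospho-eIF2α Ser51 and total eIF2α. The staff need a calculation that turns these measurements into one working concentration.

Thr899 fluorescence reflects self-phosphorylation, which can survive A-92 doses that block substrate phosphorylation. Minimizing it therefore invites overdosing. Define R as phospho-eIF2α divided by total eIF2α. Stress adds an increment to baseline, so the fraction surviving treatment is

F = (R[UV, drug] − R[mock, vehicle]) / (R[UV, vehicle] − R[mock, vehicle]).

Excess drug can add its own increment. Hence choose the lowest concentration with F near zero and R[mock, drug] no higher than baseline, whatever Thr899 shows. Findings across laboratories are mixed, so verify your choice against GCN2-depleted wells.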